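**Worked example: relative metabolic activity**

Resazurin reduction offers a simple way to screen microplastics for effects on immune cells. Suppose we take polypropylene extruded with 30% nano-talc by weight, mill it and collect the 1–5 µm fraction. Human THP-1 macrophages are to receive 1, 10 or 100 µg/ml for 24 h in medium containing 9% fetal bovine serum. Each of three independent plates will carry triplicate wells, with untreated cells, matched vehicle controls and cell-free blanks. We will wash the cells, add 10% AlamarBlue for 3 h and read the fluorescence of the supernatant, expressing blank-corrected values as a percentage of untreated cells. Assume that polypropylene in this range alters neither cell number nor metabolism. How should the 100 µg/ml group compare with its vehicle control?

Living cells reduce blue, weakly fluorescent resazurin to pink, strongly fluorescent resorufin, which passes into the medium. While the dye remains in excess, the signal reflects how many cells are present and how active each is. Washing removes most free particles, and reading the supernatant leaves ingested ones behind, so little plastic enters the light path.

Our assumption covers polypropylene, but the particles also contain talc, which makes this otherwise buoyant polymer dense enough to settle onto the cells. Could the talc lower viability by itself? Enough would have to be accessible to injure the macrophages within a day. At 30% by weight, the top dose contains 30 µg/ml of talc in total, and extrusion has embedded it in the polymer. Milling exposes some at the fragment surfaces, but most stays enclosed, and polypropylene does not break down in medium or phagosomes over 24 h. As a rough estimate, the cells meet a few µg/ml of a poorly soluble mineral, largely anchored in plastic and coated with serum protein. That is unlikely to shift resazurin reduction measurably.

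The treated and vehicle wells should therefore make resorufin at the same rate. With illustrative blank-corrected readings of 20,000 for untreated cells, 19,700 for vehicle and 19,900 for particles, we would report 98.5% and 99.5%, a difference well within ordinary scatter.

**The 100 µg/ml group should match its vehicle control, with both near 100% of untreated cells.**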